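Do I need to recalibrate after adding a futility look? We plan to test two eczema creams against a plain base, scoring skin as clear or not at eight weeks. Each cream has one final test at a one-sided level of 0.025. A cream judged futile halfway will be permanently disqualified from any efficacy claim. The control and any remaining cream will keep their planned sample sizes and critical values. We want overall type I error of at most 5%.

Keep your original calibration. Extra false positives are a concern when dropping changes the data behind claims that can still be made, as in a simulated Bayesian design where arms dropped by expected loss remain eligible. Your dropped cream can never win, and each surviving comparison uses exactly the data and cutoff it would have used anyway. Futility can therefore only remove positive findings, so the bound of 0.025 + 0.025 = 0.05 holds. Check power as you would for any futility rule, and go ahead with the halfway look.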